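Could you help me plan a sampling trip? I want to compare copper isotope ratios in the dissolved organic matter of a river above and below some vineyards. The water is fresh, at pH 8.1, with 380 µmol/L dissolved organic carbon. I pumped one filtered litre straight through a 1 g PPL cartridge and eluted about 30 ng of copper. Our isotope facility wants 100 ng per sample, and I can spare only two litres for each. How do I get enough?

Acidify the filtrate to pH 2 before loading. Doubling the volume alone gives about 60 ng, because at pH 8 most organic ligands are charged and carry their copper through the cartridge. Protonating them roughly quadruples carbon retention. Acid also dissociates some complexes, halving copper per carbon, but yield still changes by 4 × 0.5 = 2. Two litres should therefore give around 120 ng.

Reserve filtrate for carbon and total copper, then add trace-metal-grade HCl to a measured pH of 2. Condition the cartridge with methanol and then 0.01 M HCl, and load slowly. Your 0.76 mmol of carbon is within the limit of about 1 mmol per gram. Rinse with two cartridge volumes of 0.01 M HCl, dry under nitrogen, and elute with at least 5 mL of methanol.

Your margin is narrow and the doubling is approximate, so first extract replicates at both pH values, with blanks. Acid may redistribute copper, so report the isotope ratios as those of copper extractable by PPL at pH 2.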